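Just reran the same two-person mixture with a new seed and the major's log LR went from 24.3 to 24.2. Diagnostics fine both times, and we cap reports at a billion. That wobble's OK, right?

Yes, that's fine. The software samples possible genotypes and parameters at random, so a new seed gives a slightly different answer. A shift of 0.1 in log LR is a factor of about 1.26, which is ordinary run-to-run variation, and both results are about fifteen orders of magnitude above your cap. The reported statement is identical.

Report from whichever run your procedure specifies, usually the first, and keep both in the case file with their seeds. There's no need for a third.

If you're asked in court, you can say that the calculation uses random sampling, that small differences between runs are expected, and that both runs gave figures far above the billion you reported.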